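See strong phosphatase activity in a mouse kidney extract, and you might announce that your reporter gene is expressed there. After all, heat and an inhibitor were supposed to silence the animal's own enzymes. But kidneys without any reporter can read high too, because an unidentified native enzyme survives both treatments.

Likewise, mouse cells carrying the protein large T are treated as lacking the damage regulator p53. Yet severe, sustained DNA damage can still switch on its target genes, probably because p53 is only restrained. In both cases, suppression gets mistaken for absence.

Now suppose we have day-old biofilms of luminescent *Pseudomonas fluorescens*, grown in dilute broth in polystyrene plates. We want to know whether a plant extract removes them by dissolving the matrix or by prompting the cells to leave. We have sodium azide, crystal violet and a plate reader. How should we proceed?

We need inactive cells, and once again an inhibitor may leave enough activity to matter. Azide stands where the heat or large T stood, and metabolism is what might persist. If it does, an extract that needs responsive cells could seem to dissolve the matrix.

In established *Salmonella* biofilms in dilute broth, silence takes about 6% (w/v) azide for 2 hours, against preservative doses of 0.02–0.2%. For our species that is only a warning, so titrate from 0.5 to 10%, following luminescence every 15 minutes. Test the extract in the lowest dose that holds the light at background. Check that azide alone preserves biomass, and that any blocked dispersal returns on washout, as happens in *Salmonella*. Weigh these potentially lethal amounts in a hood, and rinse before acidic staining steps.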